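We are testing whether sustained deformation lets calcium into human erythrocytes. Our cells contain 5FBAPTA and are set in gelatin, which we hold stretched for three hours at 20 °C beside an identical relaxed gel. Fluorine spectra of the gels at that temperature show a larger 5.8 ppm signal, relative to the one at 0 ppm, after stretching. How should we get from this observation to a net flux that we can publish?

Most people would begin by dividing the 5.8 ppm area by the sum of the two visible areas. In erythrocytes, that leaves out a calcium-carrying species whose resonance is lost in the baseline at 20 °C. It is thought to be chelator bound to both calcium and protein. Because it all belongs on the bound side, it does not cancel from the ratio. If its area is half that of your bound peak, an apparent 20% is really 30/110, or 27%.

You can keep stretching at 20 °C, but the readout must change.

First, gas the cells with carbon monoxide to render hemoglobin diamagnetic, and load them for 100 minutes at 37 °C with about 4 mmol of ester per liter of cells. Set aside a time-zero portion and incubate both gels as before.

Next, recover the cells, remove all gelatin, and wash with calcium-free saline. This clears escaped chelator, which resonates near 5.5 ppm, and external calcium that would be captured after lysis. Break the cells by freezing and thawing.

Then acquire fully relaxed lysate spectra at 37 °C. This is the essential change, and warming intact cells alone leaves the extra signal poorly defined. Fit free chelator (F), the usual complex (B) and the broad component around 7.3 ppm (P), using a baseline that preserves it.

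Finally, add a known quantity of 5FBAPTA potassium salt to calibrate total chelator per liter of cells, C. Chelated calcium equals C × (B + P)/(F + B + P). Deduct the time-zero amount, divide by three hours, and compare the two gels. Calcium that was pumped out again is not counted.

Support for the identity and size of P is limited, so avoid a fixed multiplier. Verify that ionophore-driven calcium entry enlarges it and that the three signals together recover the amount you loaded.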